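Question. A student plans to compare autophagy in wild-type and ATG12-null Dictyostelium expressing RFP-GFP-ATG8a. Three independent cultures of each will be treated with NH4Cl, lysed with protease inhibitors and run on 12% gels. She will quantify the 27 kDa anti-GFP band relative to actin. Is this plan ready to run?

Model answer. Her score needs a second reaction on top of the one she cares about, and such scores miss real activity whenever that reaction fails. The biotin-attaching enzyme AirID, for instance, looks dead if judged by self-labelling, possibly because it offers no suitable sites.

Her second reaction is the severing of GFP from RFP. Without it, both strains would read almost zero, concealing the knockout's defect.

The plan needs changing, because in NH4Cl-treated Dictyostelium the autophagic product can be undivided RFP-GFP, with no detectable free GFP. She should blot the whole 20–100 kDa range, verify the 54 kDa product with anti-RFP, and express its anti-GFP signal as a fraction of the 54 and 70 kDa bands combined. That fraction should be lower in the knockout.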